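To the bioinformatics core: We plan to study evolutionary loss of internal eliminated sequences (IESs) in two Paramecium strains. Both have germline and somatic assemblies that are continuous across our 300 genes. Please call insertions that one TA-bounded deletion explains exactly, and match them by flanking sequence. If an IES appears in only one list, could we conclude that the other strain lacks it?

Reply: Assembly gaps would be the obvious objection, but your genes are fully spanned. Our concern is that failing a rule would be read as absence. Criteria drawn from typical examples exclude real, atypical ones. In electrophysiology, standard demands on current size and reversal voltage would probably discard many valid recordings from tiny immune cells.

Here the atypical example is an IES with a neighbour just a few retained bases away. The two align as one insertion, which generally fails the exact-junction test. A strain with an extra IES could thus appear to have none.

Before you claim absence, we should inspect rejected insertions and pile-ups of read-alignment ends at every discordant site. We would test each as a tandem pair, requiring two TA-bounded parts of about 26 bp or more, exact restoration of the somatic sequence, and reads spanning the spacer and outer junctions.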